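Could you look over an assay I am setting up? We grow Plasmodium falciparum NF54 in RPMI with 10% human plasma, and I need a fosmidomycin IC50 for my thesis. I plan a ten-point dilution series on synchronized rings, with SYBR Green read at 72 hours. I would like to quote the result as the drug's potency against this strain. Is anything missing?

Add a second medium, because your number will depend on the plasma. NF54 salvages plasma lipid through its prenol kinase, partly offsetting fosmidomycin's block on isoprenoid synthesis. Even at 10% plasma, expect removing the lipids to lower the IC50 about threefold. Geranylgeraniol is the likely protector.

Split one donor's plasma. Keep part whole, solvent-extract 20 mL, and dialyze the extracted plasma overnight against 5 L of 0.9% saline. Use each at 10%, adding 30 µM palmitate, 30 µM oleate and 6 µM cholesterol to the delipidated medium. Run both 72-hour curves side by side three times, with the same red cells and SYBR Green readout and with drug-free wells for each medium.

Don't call the delipidated value salvage-free, since the kinase still gives some protection there. If the IC50s agree within assay error, stay with your usual medium for that lot. If the delipidated one is consistently lower and untreated growth is similar, put both in your thesis, with the plasma source, lot and percentage.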